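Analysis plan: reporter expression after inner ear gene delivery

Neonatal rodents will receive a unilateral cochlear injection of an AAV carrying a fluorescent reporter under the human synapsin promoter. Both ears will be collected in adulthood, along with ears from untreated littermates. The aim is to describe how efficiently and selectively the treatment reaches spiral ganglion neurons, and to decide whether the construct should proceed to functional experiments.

Local injection exposes inner hair cells to concentrated vector, and a synapsin promoter does not guarantee their silence. With AAV-PHP.S in newborn gerbils, most can become positive. Evidence for other capsids, doses and species is limited, so selectivity will be measured directly.

Fixed, decalcified cochleae will be sectioned perpendicular to the modiolus at approximately 220 µm. This displays a length of hair cell row alongside its innervating neurons, whereas thin mid-modiolar sections offer too few hair cells to support a negative finding. One section per turn will be stained for the reporter, parvalbumin and calretinin, cleared and imaged confocally.

Neuron counts will be normalised to ganglion volume and hair cell counts to 100 µm of row. Hair cell positivity will require signal above the non-neural background mean plus two standard deviations.

Because cell loss can flatter percentages, each population will have three outcomes: total over control density, positive over total density, and positive over control density. Untreated littermates will supply control values, since vector can reach the opposite ear.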